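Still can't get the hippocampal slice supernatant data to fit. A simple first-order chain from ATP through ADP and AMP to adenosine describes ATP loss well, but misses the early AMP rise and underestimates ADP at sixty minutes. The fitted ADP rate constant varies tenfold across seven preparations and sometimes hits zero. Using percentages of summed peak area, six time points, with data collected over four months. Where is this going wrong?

Your model is probably missing a direct route from ATP to AMP. NTPDase1 removes both phosphates while releasing little ADP, and NPP enzymes produce AMP in one step. A strict chain needs fast ADP breakdown to explain early AMP, but slow breakdown to explain late ADP. It can't do both, which would account for both misfits and the unstable constant.

Add that one branch, so ATP disappears at the sum of two rate constants, one feeding ADP and the other AMP. Fit all species together, starting from the measured time-zero composition, since ATP stocks often contain ADP and AMP. With only six time points, share the constants across preparations and give each its own activity multiplier, fixing one at 1. Compare residuals and AICc, then profile the ADP constant. If its interval includes zero, report an upper bound.

Next, check the raw summed areas. Percentages hide any loss of adenosine to inosine and hypoxanthine, and a shrinking denominator inflates late ADP. Convert to concentrations using standards, and include those products or a loss term if the total falls. Also plot residuals by date, because four months allows for stock degradation or column drift that merges another peak with ADP.

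If late ADP is still too high, consider adenylate kinase released from damaged cells, which makes ADP from ATP and AMP. Test for it before adding more parameters.

The most useful next experiment is to split one supernatant three ways: ATP alone, ADP alone, and ATP with about 50 µM Ap5A to inhibit adenylate kinase. Sample at 0, 2, 5, 10, 20, 40, 60 and 120 minutes, watching the Ap5A peak because NPPs can cleave it. If AMP initially appears faster from ATP than from ADP, you have good evidence for the branch. If no material remains, report ATP half-life and early product ratios, which your data can support.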